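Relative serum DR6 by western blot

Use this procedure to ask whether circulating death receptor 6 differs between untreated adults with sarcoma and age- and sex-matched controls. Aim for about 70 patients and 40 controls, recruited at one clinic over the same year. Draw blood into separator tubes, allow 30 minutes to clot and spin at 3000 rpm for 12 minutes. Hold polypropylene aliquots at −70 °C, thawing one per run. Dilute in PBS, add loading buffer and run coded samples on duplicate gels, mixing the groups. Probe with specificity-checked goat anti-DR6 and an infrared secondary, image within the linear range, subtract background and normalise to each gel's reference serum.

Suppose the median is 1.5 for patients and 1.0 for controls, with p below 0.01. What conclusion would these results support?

Quantitative western blotting is mostly built around cell lysates, where no single protein overwhelms the lane, little immunoglobulin is present and a housekeeping protein can track loading. Serum has none of these properties, so each needs weighing.

Albumin can distort nearby bands and compete for the membrane, and circulating DR6 is likely to be a shed, glycosylated ectodomain running below the full-length receptor. Dilution reduces that interference. For lower albumin in patients to create the result, it would have to improve DR6 recovery by half, whereas a plausible albumin deficit in untreated patients is roughly a tenth. That is unlikely to be enough.

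Human IgG could also be recognised by an anti-goat secondary. However, its reduced chains run at recognisable positions near 50 and 25 kDa, and it would have to contribute much of the measured band while also differing substantially between groups. With the DR6 band checked for specificity, this is unlikely, and a secondary-only strip would settle it if that was not part of the check.

The lack of a housekeeping protein matters little, because the quantity of interest is DR6 per volume of serum. Equal volumes at a fixed dilution are the appropriate basis, and the reference serum corrects for differences between gels. Residual loading and transfer errors add scatter, but with coded, intermixed samples handled identically and imaged in the linear range, they should not favour patients by 50%.

The results would support the conclusion that serum DR6 immunoreactivity is higher in untreated adults with sarcoma than in matched controls at this clinic, with a median about 1.5 times as high. This is a relative, group-level association. It does not establish an absolute concentration, a tumour origin for the protein, specificity for sarcoma or diagnostic usefulness in an individual.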